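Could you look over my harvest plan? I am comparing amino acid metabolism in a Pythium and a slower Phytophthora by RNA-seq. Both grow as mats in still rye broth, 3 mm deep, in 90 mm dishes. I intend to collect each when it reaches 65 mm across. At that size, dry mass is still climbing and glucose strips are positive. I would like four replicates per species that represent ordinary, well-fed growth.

Plan to harvest earlier, and let the free amino acids left in the broth decide when. Coverage is (mat diameter / dish diameter)², so your target is 52%. Half the amino acids can be gone by 20%. Mats keep gaining mass after amino acids run out, and glucose says nothing about nitrogen. Species respond differently to depletion, so a late harvest can create or hide differences.

1. Fix the broth batch and depth, and save some uninoculated broth.
2. Pilot each species from 10% to 80% coverage. Sample the Pythium often, since it can exhaust its supply within a day of being half depleted.
3. Filter the broth, precipitate protein, and run an amino acid analyzer. Divide each spent concentration by the uninoculated concentration.
4. Schedule harvests where about half or more remains, trying 40 mm first. Pool small mats if necessary.
5. Freeze and assay broth from every harvested dish. Sequence only cultures within a preset window. A window of 40–70% remaining is reasonable but untested.
6. Confirm that residual concentrations are similar between species, and report them.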